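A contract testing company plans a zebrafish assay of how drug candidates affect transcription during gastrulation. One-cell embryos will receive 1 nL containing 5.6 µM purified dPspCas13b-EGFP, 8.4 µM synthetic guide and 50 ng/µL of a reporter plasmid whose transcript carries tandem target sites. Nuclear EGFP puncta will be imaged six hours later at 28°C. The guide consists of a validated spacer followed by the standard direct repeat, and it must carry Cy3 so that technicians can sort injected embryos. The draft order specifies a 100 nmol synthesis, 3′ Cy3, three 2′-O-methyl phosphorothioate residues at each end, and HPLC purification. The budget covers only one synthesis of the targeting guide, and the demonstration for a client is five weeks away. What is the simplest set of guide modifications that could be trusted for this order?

The draft uses the protection pattern familiar from Cas9 guides, so the issue is whether it transfers to a guide with this architecture.

Synthesis scale is no concern, since each embryo receives only 8.4 µM × 1 nL = 8.4 fmol. HPLC is appropriate for removing free dye and truncated products, and the spacer is already validated. That validation, however, says nothing about new chemistry elsewhere in the molecule.

In a PspCas13b guide, the 3′ end belongs to the direct repeat, which the protein recognizes through its fold and backbone contacts. The draft puts three altered sugars, phosphorothioates and a bulky dye there. They may be tolerated, but you give no evidence of that for this protein. If they impaired loading, embryos would still glow red and pass sorting, while missing puncta could be mistaken for inhibited transcription.

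Could you omit protection altogether? Bound protein should shelter much of the guide, but the spacer end may remain exposed during six hours in an embryo. A few modified residues there should preserve base pairing and are less likely to disturb protein recognition. Cy3 can go at that end too, because sorting does not depend on its position.

The strongest objection is that an unmodified 3′ end could be degraded. However, it is part of a folded, protein-bound hairpin, and you are injecting purified protein, so the guide need not survive alone awaiting translation. With only one synthesis, I prefer that risk to altering the binding handle.

I would order 5′ Cy3, three 2′-O-methyl phosphorothioate residues at the 5′ end only, and an entirely unmodified direct repeat, with HPLC purification. I expect usable puncta at six hours with moderate confidence, although this exact combination needs testing before it can be trusted. Assemble the complex before injection, and test it on arrival with and without reporter plasmid, so that you can distinguish real signal from aggregates before the demonstration.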